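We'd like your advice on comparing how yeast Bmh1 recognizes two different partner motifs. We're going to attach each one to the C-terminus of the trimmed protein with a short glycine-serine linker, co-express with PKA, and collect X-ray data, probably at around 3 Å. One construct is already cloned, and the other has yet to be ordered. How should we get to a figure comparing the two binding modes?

A quick comparison could show two matching poses merely because you copied the same template into both maps. In 14-3-3σ fusions, an apparently phosphorylated linker serine can take a neighboring groove backwards. Whether Bmh1 does this is unknown, so establish each assignment before overlaying anything.

For the unordered construct, use glycine or alanine instead of linker serines, an inexpensive if untried safeguard. Keep the spacing and the native residue after the conserved C-terminal tryptophan.

For both crystals, calculate maps without peptide and trace outward from that tryptophan, numbering it zero. Examine each groove on its own, with symmetry mates displayed. Work out the candidate positions from your own constructs. The alpha carbon at position n must be within 3.8 × n Å of the tryptophan's, so a large separation rules out early serines, while a small one leaves later serines possible.

Where the trace fades, give each candidate the same refinement forwards and backwards, then compare omit maps. Keep the existing clone if its tail traces correctly, and build your figure from grooves where the intended motifs are identified.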